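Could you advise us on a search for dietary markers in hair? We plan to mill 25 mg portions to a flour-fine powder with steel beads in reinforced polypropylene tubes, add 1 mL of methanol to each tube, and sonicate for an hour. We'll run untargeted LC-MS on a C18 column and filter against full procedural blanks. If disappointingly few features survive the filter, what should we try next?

Most people would wonder whether the hair was ground well enough, but a flour-fine powder leaves little to gain there.

I would look at the tube, which has two jobs: it takes a beating, and then it holds the extracting liquid. Plastic that has been scraped by something harder has a damaged surface, and a liquid chosen to dissolve organic compounds draws them out of that surface as well as out of the sample.

Your beads will do the scraping, and methanol will then have an hour to work on the wall. What it extracts raises the background and can suppress the ions of hair compounds that elute at the same time. Your filter will discard the contaminants, but it can't bring back a suppressed signal. You could end up deciding that hair records little about diet when the markers were in the extract.

So the next thing to try, and preferably the first, is moving the dry powder out before any solvent goes in. Reinforced tubes need this too. Tip the powder, without beads, into a clean, tared tube, record its mass, and add the methanol there. Don't scrape or rinse out what stays behind. Correct for that loss by dividing each intensity by the transferred mass instead of the original 25 mg.

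The size of the benefit isn't well established, so mill some tubes with beads alone, extract half directly, and give the rest a mock transfer. The transfer blanks should show fewer features and less total signal.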